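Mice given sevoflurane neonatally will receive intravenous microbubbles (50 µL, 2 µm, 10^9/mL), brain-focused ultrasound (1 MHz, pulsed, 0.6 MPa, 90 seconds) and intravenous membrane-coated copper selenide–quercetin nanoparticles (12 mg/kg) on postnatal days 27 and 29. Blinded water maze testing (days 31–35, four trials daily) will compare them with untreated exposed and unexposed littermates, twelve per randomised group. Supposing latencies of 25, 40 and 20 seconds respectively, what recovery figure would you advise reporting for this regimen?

I begin with the arithmetic. Exposure lengthens latency from 20 to 40 seconds, and treatment removes 15 of those 20 seconds. If that figure later proved misleading despite randomisation and blinding, where would the error have entered?

My first suspect would be the delivery step. Ultrasound with microbubbles at these settings should open the blood–brain barrier, which can itself affect inflammation and plasticity. Only treated mice receive it, along with the associated handling, so these groups cannot show how much benefit comes from the nanoparticles. That would matter if I credited the particles alone. The question concerns the regimen, though, and ultrasound and microbubbles are part of it. Even a large contribution from them would leave its recovery figure unchanged.

My second suspect would be latency itself, since faster swimming shortens it without better learning. Going from 40 to 25 seconds over the same path would require swimming 60% faster. That is implausible two to six days after the last treatment, and any lingering ill effect would more likely slow the mice. Speed and path length from the same trials would reveal a smaller contribution.

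I would report 75% recovery of the sevoflurane-associated escape-latency deficit, calculated as (40 − 25)/(40 − 20), for the combined microbubble, ultrasound and nanoparticle regimen relative to no treatment. I would give the three latencies alongside it, state which testing days they represent, and note that treated mice remain 5 seconds slower than unexposed littermates. An ultrasound-plus-microbubble group would be needed only to assign a share of that recovery to the nanoparticles.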